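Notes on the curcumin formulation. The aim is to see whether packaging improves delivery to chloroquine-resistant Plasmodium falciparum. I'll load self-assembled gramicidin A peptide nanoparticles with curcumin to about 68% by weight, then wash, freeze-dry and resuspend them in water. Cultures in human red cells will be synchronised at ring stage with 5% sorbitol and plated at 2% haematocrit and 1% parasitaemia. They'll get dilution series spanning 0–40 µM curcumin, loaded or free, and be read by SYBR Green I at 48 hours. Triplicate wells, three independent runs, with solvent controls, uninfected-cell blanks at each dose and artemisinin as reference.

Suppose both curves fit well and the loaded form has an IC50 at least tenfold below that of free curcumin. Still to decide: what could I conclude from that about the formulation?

A tenfold lower IC50 would suggest that packaging delivers curcumin more effectively. However, gramicidin A forms cation channels and itself inhibits P. falciparum at nanomolar concentrations or below.

At 68% loading, each 1 µM of curcumin brings roughly 90 nM gramicidin. If free curcumin has an IC50 of around 5–10 µM, the loaded form would reach its IC50 with up to roughly 45–90 nM peptide present. Even partial release into membranes could explain the entire shift. Solvent controls and artemisinin cannot reveal this, and uninfected blanks only correct background fluorescence.

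I'll add identically processed empty particles at matching peptide doses, plus empty particles mixed with free curcumin, and check haemolysis and red cell potassium loss. If empty particles match the loaded curve, the carrier explains the activity. A packaging benefit requires the loaded form to beat the mixture, ideally with greater measured curcumin uptake.

As planned, I could conclude only that the whole formulation is more potent than free curcumin. Improved delivery would remain unproven, with gramicidin the likelier cause.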